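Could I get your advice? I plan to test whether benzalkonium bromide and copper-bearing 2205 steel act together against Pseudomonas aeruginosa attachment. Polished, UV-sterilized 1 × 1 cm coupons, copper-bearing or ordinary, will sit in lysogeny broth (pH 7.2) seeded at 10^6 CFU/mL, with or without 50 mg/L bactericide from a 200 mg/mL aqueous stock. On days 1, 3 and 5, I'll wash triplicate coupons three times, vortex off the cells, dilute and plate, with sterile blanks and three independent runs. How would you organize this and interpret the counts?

The experiment is a two-by-two comparison of steel type and bactericide, with separate coupons harvested each day. Colonies represent cells that attached, withstood washing, came off on vortexing and remained culturable. Lower counts therefore mean less viable colonization, whether through killing or reduced adhesion. Plating the broth too would show whether suppression extends beyond the surface.

A pH shift from the bactericide could in principle lower counts, but it would need to be roughly two units. The dose is only about 0.13 mM of an essentially neutral quaternary ammonium salt, diluted 4,000-fold into broth whose peptides provide far more buffering than that. Any shift will be negligible. Carried-over bactericide could also suppress colonies, but three washes, resuspension and dilution should leave far too little to inhibit this relatively tolerant species.

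The plan is sound as it stands. Keep each treatment in separate vessels, express counts as log CFU per square centimetre of exposed surface, and calculate each day's reductions against ordinary steel without bactericide. If the agents act independently, their log reductions will add. For example, 0.5 log from copper and 1.5 logs from bactericide predict 2 logs together, so the combination can give the lowest count without any synergy. A reduction clearly exceeding that sum, tested as the steel-by-bactericide interaction across the three runs, supports synergy at this dose, while a smaller one suggests overlap or antagonism. Report empty plates as below the detection limit, since they give only a minimum reduction.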